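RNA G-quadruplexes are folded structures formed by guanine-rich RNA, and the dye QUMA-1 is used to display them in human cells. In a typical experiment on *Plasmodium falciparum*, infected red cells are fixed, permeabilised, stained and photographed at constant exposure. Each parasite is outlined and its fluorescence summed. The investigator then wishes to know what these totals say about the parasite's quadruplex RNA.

The totals overstate it, because the dye's RNA selectivity appears not to hold in this organism. Much of the staining is nuclear and removed by DNase, while RNase removes only some. Before staining, therefore, incubate parallel slides for one hour at 37°C with DNase (about 0.12 U/µl), RNases A and T1, or buffer alone. Compare parasites of the same stage, and accept only RNase-sensitive, DNase-resistant fluorescence as candidate RNA quadruplexes. The evidence is limited and qualitative, so no standard correction can replace these slides.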